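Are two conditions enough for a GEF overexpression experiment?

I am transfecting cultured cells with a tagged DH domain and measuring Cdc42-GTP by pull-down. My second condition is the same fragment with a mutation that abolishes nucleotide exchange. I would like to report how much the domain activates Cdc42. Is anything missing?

You need the tag alone. Non-muscle myosin II inhibits Dbl-family GEFs by binding their DH domains, so even a dead fragment can raise Cdc42-GTP, apparently by displacing endogenous GEFs. Using it as your baseline would hide that increase.

At matched expression, divide each fragment's active/total Cdc42 ratio by the tag-only ratio. If both rise, immunoprecipitate endogenous GEF using an epitope outside the DH domain and look for reduced myosin IIB per GEF. Results differ across laboratories, so check your own cells before calling the mutant inert or inhibitory.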